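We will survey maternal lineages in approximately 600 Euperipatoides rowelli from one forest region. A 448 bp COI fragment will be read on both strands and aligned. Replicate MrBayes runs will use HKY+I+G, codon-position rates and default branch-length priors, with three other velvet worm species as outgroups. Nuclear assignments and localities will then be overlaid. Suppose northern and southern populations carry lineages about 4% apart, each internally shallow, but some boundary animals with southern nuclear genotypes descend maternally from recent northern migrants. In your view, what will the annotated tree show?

Our tree responds to substitutions in maternally inherited DNA. Four percent of 448 bases is about 18 differences between lineages, against few within them. A migrant's maternal descendants keep her haplotype however much southern nuclear ancestry they acquire. Without that ancestry through the mother, we would expect southern boundary animals to fall with the other southerners.

Could a clock assumption change that? It can shift the root and node depths, but rate differences would have to overwhelm about 18 sites to separate a recent migrant's sequence from its near-identical northern relatives. That is implausible within this species, and MrBayes imposes no clock by default.

We should also consider the branch-length prior. With 600 similar sequences, the independent exponential prior in older MrBayes versions can greatly inflate tree length, whereas the current compound Dirichlet default is much less prone to this. Collapsing identical haplotypes and comparing branch lengths with raw distances provides a check. Inflation would compromise depths and perhaps rooting, but is unlikely to swap animals between these lineages.

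So we expect two well-separated haplotype groups, broadly northern and southern, with little resolution inside either. The boundary animals descended from northern females will sit within the northern group, sharing or nearly sharing its haplotypes, while carrying southern nuclear labels. Distant outgroups may leave the exact root uncertain, but that mismatch, concentrated at the boundary, should be clear and is the expected signature of northern mitochondrial introgression.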